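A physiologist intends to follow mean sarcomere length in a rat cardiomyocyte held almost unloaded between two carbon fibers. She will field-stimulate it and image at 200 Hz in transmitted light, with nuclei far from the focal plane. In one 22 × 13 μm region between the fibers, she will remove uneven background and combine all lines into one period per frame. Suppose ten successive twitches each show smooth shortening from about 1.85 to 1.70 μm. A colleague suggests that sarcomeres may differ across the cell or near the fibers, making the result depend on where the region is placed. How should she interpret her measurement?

Your signal starts with striations in and near the focal plane, and with the nuclei well away, little should distort it. The region keeps about twelve sarcomeres along each of several myofibrils and leaves out the rest of the cell. Background removal discards slow brightness changes while preserving the spacing. Combining lines then loses the variation among sarcomeres, leaving a mean weighted somewhat towards the clearest striations.

Could the excluded sarcomeres tell a different story? Those at the fiber contacts can be distorted, but your region lies between the fibers, and there is little load to stretch weaker segments. Field stimulation also activates a healthy cell almost synchronously. Individual sarcomeres may differ, but after averaging I would expect regional differences of roughly a few hundredths of a micrometre, against 0.15 μm of shortening, and a fixed offset largely cancels in the change. Ten smooth twitches do not prove uniformity, although they argue against waves or unstable tracking.

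She can take this as a sound measurement of mean sarcomere length in that region, shortening from about 1.85 to 1.70 μm, or about 8%, and as reasonably representative of the nearly unloaded segment between the fibers. It does not describe individual sarcomeres or the attachment sites, but moving the region within that segment is unlikely to change her conclusion.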